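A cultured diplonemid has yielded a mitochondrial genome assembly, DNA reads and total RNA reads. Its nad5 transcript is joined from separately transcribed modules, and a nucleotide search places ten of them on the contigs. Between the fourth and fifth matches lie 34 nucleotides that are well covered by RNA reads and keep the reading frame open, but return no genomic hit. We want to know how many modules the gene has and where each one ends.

Consider how the transcript is made. Each module is transcribed with flanks, which are trimmed before joining. Dense A-to-I and C-to-U editing can alter its ends, and cDNA reports the products as G and T. A local aligner stops where mismatches crowd together, so an edited end is left over, resembling a separate tiny module.

Three things follow. First, its template would adjoin an existing match. Extract about 45 genomic bases after match four and before match five, in transcript orientation.

Second, substitutions preserve length, and these two vanish if G is rewritten as A and T as C. Recode both transcript and flanks, then continue both alignments without gaps. With equal base frequencies, L recoded bases fit by chance with probability 0.5^L, so a handful proves little.

Third, editing has a direction. Once the letters are restored, differences must be genomic A to cDNA G, or genomic C to cDNA T.

If the extensions cover the stretch, allowing for appended uridines at the junction, the count stays at ten. Exclude genomic variants using DNA reads. Otherwise, search all contigs and reads with the same recoding, leaving the stretch unassigned meanwhile.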